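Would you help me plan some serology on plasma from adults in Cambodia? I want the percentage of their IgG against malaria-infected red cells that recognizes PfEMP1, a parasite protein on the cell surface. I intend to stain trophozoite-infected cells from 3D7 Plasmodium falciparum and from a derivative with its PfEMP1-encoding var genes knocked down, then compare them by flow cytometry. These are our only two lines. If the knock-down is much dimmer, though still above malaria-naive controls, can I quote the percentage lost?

Your whole estimate rests on one baseline that would still bind antibody. In 3D7 tested with Kenyan or Papua New Guinean sera, the knock-down retains about twice as much IgG as parasites lacking SBP1, a protein that traffics PfEMP1. If Cambodian plasma behaves similarly, your percentage could be too low, so compare baselines with a few reactive samples.

Borrow a matched SBP1 knockout if you can. Otherwise, try mild trypsin, which closes the gap in 3D7 with Kenyan adult sera. Incubate both stage-matched lines in PBS with or without 10 µg/mL TPCK-treated trypsin for 15 minutes at 37 °C. Add inhibitor, wash, and stain with plasma at 1:10. Subtract uninfected-cell fluorescence, then each preparation's naive mean.

Call the untreated parent P, the untreated knock-down K, and the knockout or digested knock-down T. If trypsin fails to lower parental binding, check the enzyme. If it lowers only parental binding, keep K as a conservative baseline. If T falls below K, quote the range from (P − K)/P to (P − T)/P.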